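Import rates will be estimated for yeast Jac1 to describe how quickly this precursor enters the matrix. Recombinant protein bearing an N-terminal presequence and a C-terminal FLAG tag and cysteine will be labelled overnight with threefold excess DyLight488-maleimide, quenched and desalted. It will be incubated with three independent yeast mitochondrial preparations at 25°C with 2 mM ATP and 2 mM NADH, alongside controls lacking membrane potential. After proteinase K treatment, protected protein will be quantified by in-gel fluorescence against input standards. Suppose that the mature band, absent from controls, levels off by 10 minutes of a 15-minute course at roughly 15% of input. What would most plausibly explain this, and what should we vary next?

A processed, protease-protected band that requires membrane potential looks like real import, so I first wonder whether the 15% is trustworthy. My standards are precursor and my sample is mature protein, but cleavage removes the N-terminus and leaves the C-terminal dye. Both are read denatured in a gel, which separates free dye and largely erases differences in environment. That calibration should hold.

Could the dye obstruct entry? It is present in both sample and standard, but an effect on transport wouldn't cancel. Still, it is roughly a kilodalton, on the trailing end of a chain passing through channels that tolerate small adducts. To cause this plateau, it would have to block most molecules or progressively jam the channels, yet the molecules I see have carried it to a protected location within minutes. A modest rate change is possible, but I doubt it sets the ceiling.

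That leaves something running out. With 85% of the input not imported, total precursor isn't limiting, but import-competent precursor could be. Recombinant Jac1 has spent a night being labelled and can fold tightly, aggregate or stick to surfaces on dilution. Alternatively, the mitochondria may be running down, since no ATP regeneration is specified and a dense suspension can use up NADH or oxygen within minutes. That depends on the mitochondrial concentration, which I don't know.

I would read this as genuine import reaching the ordinary limit of an in vitro reaction, most plausibly a limited competent fraction, with mitochondrial capacity or energy next in line. I'd vary the precursor-to-mitochondria ratio first: a constant 15% points to the precursor, whereas a constant amount per milligram points to the mitochondria. Adding fresh precursor, fresh mitochondria, or NADH with an ATP-regenerating system at 10 minutes would confirm which. I'd take rates from the early linear phase, roughly the first five minutes.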